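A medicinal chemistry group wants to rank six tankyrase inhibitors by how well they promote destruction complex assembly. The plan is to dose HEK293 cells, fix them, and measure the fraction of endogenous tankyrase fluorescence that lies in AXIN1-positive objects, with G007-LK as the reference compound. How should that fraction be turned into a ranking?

A bright object arises wherever antigen concentrates, whatever holds it there. Two proteins collected by a third therefore overlap just as partners in a native complex do. HEK293 cells contain such a collector: adenoviral E1B-55k drives tankyrase, AXIN1, APC and DVL2 into large perinuclear bodies, which persist under G007-LK. The measured fraction thus includes protein gathered by E1B-55k.

Three steps follow.

1. Objects need a marker. Location cannot sort them, because real complexes may also lie near the centrosome. Co-stain E1B-55k and score about 100 of your own cells, since results vary between labs.
2. A marker shows only presence, so dependence requires removal. Transfect 40 nM E1B-55k or control siRNA, confirm depletion by immunoblot, and remeasure at 72 hours.
3. Removal does not establish normal signaling. Knockdown roughly halves Wnt3A reporter induction, and E1B-55k may affect signaling separately from the bodies. A line that never had the protein is therefore needed too.

Expect the large objects to carry E1B-55k and mostly disperse on knockdown. On that result, rank the six compounds in an unrelated line lacking E1B-55k.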